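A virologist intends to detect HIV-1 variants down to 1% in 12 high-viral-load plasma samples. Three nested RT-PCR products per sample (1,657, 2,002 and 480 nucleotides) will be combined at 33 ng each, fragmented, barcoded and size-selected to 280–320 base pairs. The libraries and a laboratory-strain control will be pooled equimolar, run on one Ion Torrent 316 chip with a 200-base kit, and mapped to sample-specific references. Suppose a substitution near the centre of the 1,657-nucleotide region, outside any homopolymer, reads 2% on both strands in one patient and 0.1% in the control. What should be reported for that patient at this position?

Could 13 libraries spread the reads too thinly? A 316 chip gives roughly two million reads, or 150,000 per library. About a third come from this amplicon, which at up to 200 bases each gives roughly 5,000-fold coverage. Even a severalfold shortfall leaves about 1,000 reads, and this central position avoids the poorly covered ends. At that depth, 2% means 20 variant reads against one expected from background.

Support on both strands outside a homopolymer argues against sequencing error, and high viral load makes sampling too few templates unlikely. Report the substitution as a genuine minority variant at approximately 2%, above the 1% threshold.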